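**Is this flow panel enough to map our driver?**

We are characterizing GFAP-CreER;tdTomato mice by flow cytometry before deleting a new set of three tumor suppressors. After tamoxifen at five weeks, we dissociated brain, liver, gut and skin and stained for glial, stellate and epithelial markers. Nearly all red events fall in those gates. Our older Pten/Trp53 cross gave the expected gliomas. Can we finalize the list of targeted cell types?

**Best answer**

Add CD31 first, because your panel cannot identify endothelium. GFAP-CreER can recombine in a small fraction of skin endothelial cells. These can stay quiet after Pten/Trp53 deletion, yet produce angiosarcoma in nearly every mouse when Ptpn12 is also lost. Your older cross therefore cannot clear them.

Use the study's induction regimen and uninduced controls. Stain every tissue, including mediastinum, but prioritize head, extremity and perianal skin. Gate live, single, CD45-negative, CD31-positive cells first, then ask what fraction is red at each site. Zero among N endothelial cells gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000, spread across mice.

Glial fragments can stick to endothelial cells, so confirm hits in confocal sections with nuclear ERG, adding PROX1 to identify lymphatics. If the labeling is real, co-stain CD31 and Cre to test for current expression, and watch your cohort for dark skin lesions.

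The evidence rests on one mainly FVB line, so measure yours. Labeling shows a risk without predicting tumors.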